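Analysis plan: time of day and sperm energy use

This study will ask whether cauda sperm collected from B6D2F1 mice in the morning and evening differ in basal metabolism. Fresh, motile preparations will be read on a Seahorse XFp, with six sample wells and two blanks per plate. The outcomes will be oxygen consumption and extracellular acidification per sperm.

Wells will receive about 8 × 10⁶ sperm in 200 µl. Immobilization is unnecessary, as this load gives steady rates and oxygen returns fully between readings.

Each outcome will be the mean of cycles three to six divided by (post-run sperm per µl × 2 µl), because only the chamber volume is measured. This assumes uniform dispersion, so we will record any settling before mixing to count. Unequal settling could resemble a time-of-day effect.

The study will proceed with free-swimming sperm once a pilot confirms complete oxygen recovery and flat rates from cycle three.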